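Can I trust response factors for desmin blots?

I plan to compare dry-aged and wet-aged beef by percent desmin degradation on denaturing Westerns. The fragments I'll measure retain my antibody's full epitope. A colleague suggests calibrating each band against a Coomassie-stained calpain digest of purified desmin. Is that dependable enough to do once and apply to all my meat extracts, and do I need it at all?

It's a reasonable correction to attempt, but it has to prove itself with your material. Without any check, you are assuming equal signal per molecule. That fails for some antibodies on purified junctophilin-2 digests, where raw fractions can overstate or understate cleavage despite a shared epitope. Desmin in meat may or may not be affected.

Start by staining and blotting a few dilutions of one partial desmin digest, making sure its fragments correspond to those in beef. Estimate relative moles as stain intensity divided by sequence-calculated mass. If the fragment-to-intact ratios agree between methods, skip the correction.

If they disagree, calculate each factor as blot signal divided by relative moles, and divide each sample band by its own factor. Factors from one digest could fail on the next, so see whether they recover the stain's proportions in a separately prepared one. Also add digest to denatured meat extract to confirm that each fragment shows up there, and try another antibody for any that hardly does.

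Report percent degradation if those checks pass. Otherwise, compare the aging methods one band at a time, intact against intact and each fragment against itself.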